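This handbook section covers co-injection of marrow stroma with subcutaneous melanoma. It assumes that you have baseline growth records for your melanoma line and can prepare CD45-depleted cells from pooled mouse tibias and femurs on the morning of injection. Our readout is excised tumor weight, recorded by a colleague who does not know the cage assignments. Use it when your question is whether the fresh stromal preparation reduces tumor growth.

1. Build the experiment around 10⁵ stromal cells mixed with 10⁶ tumor cells. Customary larger doses can hide suppression, which may be clear at this ratio, marginal at equal numbers, and lost at a twofold excess.
2. Run stromal-to-tumor ratios of 0, 0.1, 1, and 2 in about twelve mice each, and collect at two weeks. Reports conflict, so you need to check the pattern in your line. Consider 0.03 too, since the optimum is unknown.
3. After a null at 1 or above, drop to 0.1 before altering anything else. Do this by reducing stroma, because reducing tumor cells raises the ratio.
4. Do not add stroma to compensate for poor persistence. The cells seem to act early, and tumors can end up smaller even when few remain.
5. Repeat the best dose independently, adding a group given equally many CD45-positive cells. This tests reproducibility and specificity before you invest in fractionation.
6. Record the doses beside every conclusion. These results do not speak for other doses or for established tumors.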